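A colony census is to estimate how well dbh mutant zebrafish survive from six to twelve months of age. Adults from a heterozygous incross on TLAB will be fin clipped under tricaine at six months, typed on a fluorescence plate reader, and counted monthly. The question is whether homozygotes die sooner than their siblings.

A quick reading would blame aging for deaths that followed the clip. For each genotype, observed survival equals survival of clipping multiplied by survival thereafter. The first factor needn't match across genotypes: on admittedly informal evidence, adult homozygotes often die after 0.16 mg/ml tricaine but survive 0.08 mg/ml. So try 0.08 throughout, confirming unresponsiveness before each cut because siblings might need more. Log depth, exposure, recovery and deaths before typing, then compare genotypes. Retain that dose if anesthesia suffices and homozygotes live. Otherwise, stop clipping and consult your veterinarian.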